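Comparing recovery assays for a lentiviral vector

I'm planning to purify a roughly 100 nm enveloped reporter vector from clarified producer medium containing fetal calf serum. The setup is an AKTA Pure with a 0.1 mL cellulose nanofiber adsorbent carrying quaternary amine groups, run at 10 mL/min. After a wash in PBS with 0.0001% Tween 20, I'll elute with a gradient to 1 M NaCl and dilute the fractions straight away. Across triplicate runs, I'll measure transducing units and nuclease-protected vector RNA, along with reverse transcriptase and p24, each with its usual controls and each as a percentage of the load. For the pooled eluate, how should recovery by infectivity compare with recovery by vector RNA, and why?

The two recoveries will diverge only if the process inactivates particles while leaving their RNA protected, or separates infectious from defective genome-containing particles. A large excess of genomes over transducing units in the load cancels when each is expressed as a percentage.

Salt is the likeliest source of inactivation. Around 1 M NaCl, lentiviral vectors lose substantial activity over tens of minutes to hours. At 100 bed volumes per minute, your residence time is 0.6 seconds, and even a 20 mL gradient takes two minutes. With immediate dilution, the loss should be small.

Fast flow could also shear or trap particles. Assuming micron-scale pores and velocities around a millimetre per second, I estimate stresses of roughly 10 Pa, or less than a piconewton across a particle, well below what should rupture an envelope. Those pores are about ten particle diameters wide, and any trapping would lower both readouts together.

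The small bed could saturate, since 100 mL of medium with 10% serum carries several hundred milligrams of protein against a capacity of roughly milligrams. However, albumin binds weakly at physiological salt, while the vector binds multivalently. Breakthrough or irreversible binding would again remove RNA and infectivity together.

I would therefore expect recovery by infectivity to be about the same as recovery by vector RNA, within assay error, because both follow intact particles through a brief, gentle process. Recovery of p24, and possibly reverse transcriptase, may be lower because the load includes free protein or defective material that separates from the vector.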